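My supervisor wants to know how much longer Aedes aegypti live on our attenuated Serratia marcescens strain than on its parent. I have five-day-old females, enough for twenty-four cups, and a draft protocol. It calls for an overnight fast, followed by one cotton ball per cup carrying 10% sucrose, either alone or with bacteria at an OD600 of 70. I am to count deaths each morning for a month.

At first I liked the single feeder because it forces everyone to drink. That was a mistake, since I would be measuring water restriction along with infection. Water might buy the parent's hosts a few days and the mutant's nearly two weeks, so omitting it could hide much of the gap. Sucrose controls already have a clean drink and cannot correct this. The evidence is narrow, so I need my own estimate.

I will give each treatment eight cups, four with a second cotton ball of sterile water and four without. The water goes beyond wicking distance and gets changed daily. All sugar feeders get renewed together, with no clean sugar beside bacteria. If numbers run short, I keep the watered cups.

I also need spare cups, to plate about six guts per group on selective agar at 24 to 48 hours. I want at least four positives in exposed groups and none in controls, and I will recount later.

I will report both conditions, subtract unwatered from watered medians, and model the strain-by-water interaction, allowing for cup and any repeat cohorts. Longer life at similar loads suggests water stress. Lower loads could mean reduced intake or clearance.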